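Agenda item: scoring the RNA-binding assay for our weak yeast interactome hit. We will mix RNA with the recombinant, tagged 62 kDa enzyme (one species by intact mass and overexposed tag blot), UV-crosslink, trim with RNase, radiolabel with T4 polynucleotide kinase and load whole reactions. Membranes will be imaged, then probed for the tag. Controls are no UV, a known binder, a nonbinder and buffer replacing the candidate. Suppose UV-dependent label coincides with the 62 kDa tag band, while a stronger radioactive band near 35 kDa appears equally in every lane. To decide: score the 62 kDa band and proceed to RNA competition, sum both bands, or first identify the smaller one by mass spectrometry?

The buffer lane tells you the most here. It contains no candidate, yet its 35 kDa band is as strong as everyone else's, so that band must come from something shared by the reactions. It also appears without UV, so it does not report photocrosslinking. A fragment of your enzyme could not behave that way, and the intact mass and overexposed tag blot independently argue against degraded starting material.

There is a ready explanation in the reagents. T4 polynucleotide kinase has a subunit of about 35 kDa, and loading whole reactions puts all of it on the gel after incubation with radioactive ATP. Label associated with the kinase is the likely source, although size alone does not prove that. Its brightness is unsurprising. If a weak binder has ten percent occupancy and one percent of those complexes crosslink, only one molecule in a thousand carries RNA to be labeled. Even modest labeling of a reagent protein could outshine that.

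Summing the bands would therefore add a large constant to a small signal. If the lower band were ten times stronger, a ten percent fluctuation in it would equal your entire result, and even the nonbinder would acquire a substantial score. Mass spectrometry would probably find the kinase you added, but no identity it returned could make a band in the buffer lane evidence about your candidate.

Could the smaller band still interfere? A separation of 27 kDa is ample on an ordinary gel, and any ATP it consumes is consumed equally across lanes. Direct phosphorylation of your enzyme should also appear without UV, so that does not explain the upper signal. Comigration with the tag is reasonable, since a few residual nucleotides add only a kilodalton or two. What remains open is whether the contact reflects saturable or selective binding, which the nonbinder comparison and competition address.

Record the decision as scoring the 62 kDa band alone against the planned controls and proceeding to RNA competition, with the 35 kDa band treated as reagent background.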